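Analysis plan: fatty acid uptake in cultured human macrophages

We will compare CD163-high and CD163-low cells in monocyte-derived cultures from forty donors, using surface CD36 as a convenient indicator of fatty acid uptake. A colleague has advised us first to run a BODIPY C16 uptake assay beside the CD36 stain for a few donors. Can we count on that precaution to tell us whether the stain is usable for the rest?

Yes, for a rough ranking of these subsets under these culture conditions. The comparison shows directly whether the stain and uptake put them in the same order. Agreement will not make CD36 a quantitative measure or show that it carries the fatty acid, which would take blockade or deletion. The step is needed because the order is reversed in naive mouse peritoneum, where MHCII+CD206+ macrophages take up more BODIPY C16 than F4/80-high residents despite having less surface CD36.

Cells from each pilot donor will be divided three ways. One portion will be stained cold for CD36. The other two will spend 20 minutes at 37 °C in RPMI with 0.5 mM BSA, with or without 5 µM BODIPY C16, before two cold washes. All will be stained for viability and CD163 and acquired promptly. We will subtract subset-specific backgrounds and compare the rankings donor by donor.

If the rankings agree, we will use CD36 as an approximate guide for the remaining donors. If they disagree, measured BODIPY C16 uptake will become the endpoint for all forty.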